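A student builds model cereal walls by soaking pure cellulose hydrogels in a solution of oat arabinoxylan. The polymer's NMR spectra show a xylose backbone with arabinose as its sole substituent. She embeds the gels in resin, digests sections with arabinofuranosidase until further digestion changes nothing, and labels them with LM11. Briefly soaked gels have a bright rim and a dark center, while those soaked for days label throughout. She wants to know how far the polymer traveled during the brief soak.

Most people would begin by measuring the width of the bright rim. Whether that works follows from how the signal is made.

At any position, signal above background is roughly proportional to the xylan present multiplied by the fraction accessible to antibody. Darkness therefore implies little xylan only if that fraction is not close to zero.

Arabinofuranosidase raises the fraction by removing arabinose, but leaves acetyl groups attached. This is probably why subaleurone walls in differentiated oat grain stay dark after digestion. Such tissue needs swelling in urea and treatment with NaOH before its blank areas mean anything.

The student's polymer has no acetyl groups or other esters. Its only substituent is the one her enzyme removes, and the same material is present at every depth it reaches. The long soak also shows that xylan in the center can be labeled. Accessibility can thus be treated as roughly constant, and alkali has nothing to remove.

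She should subtract background, draw intensity profiles perpendicular to the surface, and report the distance at which signal fades as the detectable penetration depth.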